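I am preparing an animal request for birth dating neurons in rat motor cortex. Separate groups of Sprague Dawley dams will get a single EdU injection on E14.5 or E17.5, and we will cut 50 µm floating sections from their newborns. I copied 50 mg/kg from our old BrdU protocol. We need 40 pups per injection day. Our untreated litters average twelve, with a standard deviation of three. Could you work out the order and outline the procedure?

The most useful change is to halve your dose. EdU is more toxic than BrdU, and one injection above about 25 mg/kg can leave fewer pups at birth. An order based on untreated litters could fall short, and you cannot assume that the later injection is protected.

1. Inject 25 mg/kg, counting the sperm-positive day as E0.5. Neurons are readily detected at 10 to 25 mg/kg, with little change in litter size.

2. Address faint signal through staining before considering more EdU. Freshly combine, in order, PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide. Apply this to permeabilized sections for 30 minutes, after any in situ hybridization.

3. Calculate the treated mean as m = L × r, where L is your untreated mean and r is the fraction retained. At this dose, provisionally use r = 1, giving m = 12. A higher dose would require a pilot to measure r, with lost litters entered as zero.

4. For about 95% assurance, find the smallest number of pregnant dams n for which n × m − 1.645 × s × √n ≥ N. Here the standard deviation s is 3 and the target N is 40. Four dams give a lower bound near 38, and five give about 49. Request five per injection day, or ten altogether. For illustration, losing half the pups would roughly double that requirement.

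5. Have the animals delivered in batches. Compare the first live births with your records, and verify that E14.5 labels deeper layers than E17.5. If litters are small but well labeled, shift toward 10 mg/kg before expanding the order.

The exact threshold and extent of loss are uncertain. This advice covers one injection in rats assessed at birth, and a full litter does not prove that labeled neurons are healthy.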